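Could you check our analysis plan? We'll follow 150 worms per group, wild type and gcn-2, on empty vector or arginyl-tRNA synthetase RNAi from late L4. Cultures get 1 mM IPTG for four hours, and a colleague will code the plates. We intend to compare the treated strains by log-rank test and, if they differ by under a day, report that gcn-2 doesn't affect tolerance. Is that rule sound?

Scoring bias is what people usually query, and coded plates take care of it.

Your rule, though, treats a tie under extreme loss of an essential activity as a tie at every severity. Animals can probably compensate only for moderate loss, so an extreme one brings good and poor compensators to the same end.

That is the outcome with this clone at 1 mM: wild type dies as early as gcn-2. Your rule would declare no effect for a mutant that lives roughly 10–15% less than wild type at 0.25 mM.

No statistical test can recover a difference that excessive knockdown has removed, so write dose calibration into the plan. Try 0.1, 0.25 and 1 mM, starting with plates to match, and make your primary comparison where wild type loses about 15–20% of its lifespan. Alongside the log-rank test, report each genotype's fractional loss, 1 − (mean on RNAi / mean on identically induced vector). Specify that if both die early and together, you will lower induction before drawing a conclusion.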